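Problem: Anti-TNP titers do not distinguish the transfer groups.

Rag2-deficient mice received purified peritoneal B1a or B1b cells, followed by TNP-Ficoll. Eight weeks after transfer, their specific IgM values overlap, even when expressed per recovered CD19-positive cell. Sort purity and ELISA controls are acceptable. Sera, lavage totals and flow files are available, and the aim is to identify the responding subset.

Possible cause: B1a grafts can become mixed while B1b grafts stay largely CD5-negative. A CD19 denominator lumps the subsets together and can credit B1a cells with B1b output.

Remedy: Enumerate both subsets in every host by multiplying viable lavage yield by each subset's share of viable cells. Correlate anti-TNP IgM with each number using Spearman's method, and inspect each group separately. Titers tracking B1b abundance in both groups point toward CD5-negative cells.

Caution: Support is thin, and laboratories report differing outcomes. Inspect your own grafts, and keep the group comparison if their phenotypes held.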